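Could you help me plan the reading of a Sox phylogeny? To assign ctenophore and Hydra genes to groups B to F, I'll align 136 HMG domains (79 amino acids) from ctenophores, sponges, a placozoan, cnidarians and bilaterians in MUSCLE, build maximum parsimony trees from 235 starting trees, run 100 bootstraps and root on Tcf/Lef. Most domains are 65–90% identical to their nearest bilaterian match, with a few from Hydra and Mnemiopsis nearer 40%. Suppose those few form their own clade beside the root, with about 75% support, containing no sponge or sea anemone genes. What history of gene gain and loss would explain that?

Before any gains or losses are inferred, each step needs checking for what it does to these few divergent sequences. MUSCLE should handle a compact, nearly gapless HMG domain well. A misplaced segment or faulty gene model could lower identity to 40%, so those sequences deserve inspection, but alignment is unlikely to be the main problem.

Parsimony does more than find a short tree. It makes no allowance for branch length, so residues reached independently in fast-evolving sequences are counted as shared ancestry. Domains at 40% identity differ at about 47 of 79 positions, compared with roughly 8 to 28 for the rest. Since folding and DNA binding restrict which residues are tolerated, several chance matches are likely, and a few sites can decide a node in so short an alignment. Rooting adds to this, because Tcf/Lef supplies another long branch that draws divergent sequences towards the base.

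Neither safeguard detects that bias. The 235 starting trees improve the search for the shortest tree even when it is wrong, and bootstrapping resamples the same misleading sites, so 75% support is quite compatible with an artefact.

Read literally, the clade would require an ancient Sox lineage retained in Mnemiopsis and Hydra but lost separately from sea anemones, bilaterians, the placozoan and sponges, or a somewhat different set of losses depending on the species tree. That its members are precisely the most divergent sequences makes this history doubtful.

The likeliest reading is long-branch attraction among independently diverged Sox genes, requiring no special gain or loss. They should remain unassigned for now. Reanalyse by maximum likelihood or Bayesian inference with LG+gamma, omit Tcf/Lef, and add the divergent sequences one at a time. Sequences from other hydrozoans and ctenophores could break up the long branches, while intron positions and flanking motifs could support assignments that 79 residues cannot.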